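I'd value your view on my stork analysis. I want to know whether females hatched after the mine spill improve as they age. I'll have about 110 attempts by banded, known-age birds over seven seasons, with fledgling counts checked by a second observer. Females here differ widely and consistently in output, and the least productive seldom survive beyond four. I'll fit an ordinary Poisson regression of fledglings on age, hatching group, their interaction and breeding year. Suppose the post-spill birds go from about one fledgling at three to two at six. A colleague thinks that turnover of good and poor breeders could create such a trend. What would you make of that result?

Let's draw two clouds of points, one at age three and one at six, and ask who is in each. At three we have good and poor breeders together. By six, most of the poor ones have died. An ordinary Poisson regression treats every attempt as independent, so it compares those two mixtures without following any female through time.

Is that enough to produce a doubling? As an illustration, suppose 60% of our three-year-olds average a third of a fledgling and 40% average two. The overall mean is one. If only the second group reaches six, the mean becomes two, although no bird has improved. That takes wide, persistent differences and strong loss of poor breeders, and we have been told that both occur here. Turnover could therefore plausibly supply much or all of the rise. Good breeders starting later would add to it.

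Our other terms don't protect us. Breeding year handles good and bad seasons, while the interaction could itself reflect different survival in the two hatching groups. Checking the counts does nothing about which birds remain to be counted.

So your colleague's objection holds. We could say that older post-spill breeders fledge more young, but the slope probably overstates individual improvement, and we can't tell from it whether there is any. Using the bands, we should split age into each female's mean observed age and her deviation from that mean, then fit both with a random intercept for female, letting the deviation interact with hatching group. We should handle year through a shared season effect, since age and year advance together within a bird. A positive within-female slope would support improvement, while a flat one with a positive between-female slope would indicate turnover. Only repeat breeders inform that test, so with 110 attempts it may be inconclusive.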